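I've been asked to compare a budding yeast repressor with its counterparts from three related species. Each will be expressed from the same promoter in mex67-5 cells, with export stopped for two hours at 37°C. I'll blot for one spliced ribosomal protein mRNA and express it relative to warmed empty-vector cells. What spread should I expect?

My denominator comes from cells under a severe treatment, and a control that shares the tested effect makes that effect look smaller. I recall that injected vancomycin, intended to spare rats' gut bacteria, alters microbial metabolites rather as swallowed drug does, possibly via bile.

If arrest similarly empties my control lane, I'll see little spread and might call all four proteins weak.

Trapped mature mRNA can indeed be lost to the nuclear exosome, masking repression. Since other labs get mixed results, I'll check empty vector in mex67-5 and mex67-5 rrp6Δ side by side. If the deletion rescues a faint band, I'll use the double mutant, piloting around an hour for a harvest with old message mostly gone and plenty of spliced control signal.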